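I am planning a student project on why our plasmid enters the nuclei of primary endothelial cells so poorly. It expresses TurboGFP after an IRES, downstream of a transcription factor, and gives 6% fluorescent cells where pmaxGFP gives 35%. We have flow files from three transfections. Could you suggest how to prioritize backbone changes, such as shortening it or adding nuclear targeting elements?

Most people would start trimming the backbone, but these counts do not establish an entry defect. Dim expressers disappear into autofluorescence. TurboGFP tends to score lower than its close relative in pmaxGFP, and placement after an IRES cuts expression to roughly a fifth to a quarter of the monocistronic level.

1. Move your entire bicistronic insert, including translation start contexts, into the kit backbone. This essential step matches both reporter and position.
2. Transfect endothelial cells with equimolar original construct (A), new construct (B) and pmaxGFP (C). Gate using a nonfluorescent plasmid, and repeat on different days.
3. Calculate same-day A/B and B/C for intensity and percent positive. The first measures the vector effect, and the second measures the whole insert's effect. Evidence on the GFP difference is slim, so do not substitute an assumed correction.
4. If A and B agree but trail C, redirect the project toward the insert. If A trails B, test the promoter and intron first.
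5. Pursue nuclear entry only if an independent assay, such as plasmid qPCR on isolated nuclei, shows a deficit.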